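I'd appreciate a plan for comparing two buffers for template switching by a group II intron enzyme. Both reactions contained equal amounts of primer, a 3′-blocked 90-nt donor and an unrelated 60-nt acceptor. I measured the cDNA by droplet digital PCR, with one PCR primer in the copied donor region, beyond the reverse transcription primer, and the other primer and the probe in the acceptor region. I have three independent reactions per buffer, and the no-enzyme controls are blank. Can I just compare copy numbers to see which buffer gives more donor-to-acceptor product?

Compare the copy numbers directly, after correcting each for dilution. Take the Poisson-corrected concentration from the instrument, convert it to copies per original reaction, and divide the mean for one buffer by the mean for the other. Base the uncertainty on your independent reactions, and confirm as usual that positive and negative droplets separate cleanly and that the wells are not saturated.

Switching gets overcounted when products are identified only by their length. These enzymes can move onto a second donor, at an internal site or even a blocked end, and leftover primer can start directly at a template end. The resulting cDNAs may migrate where the intended product should, so a gel band has to be sequenced to learn what share contains acceptor.

Your assay already requires donor and acceptor sequence in the same molecule. A donor-to-donor product lacks the probe site and one primer site, while a cDNA initiated directly on the acceptor lacks the upstream donor segment. You therefore need no sequencing correction. Report the ratio as the relative yield of donor-to-acceptor cDNA.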